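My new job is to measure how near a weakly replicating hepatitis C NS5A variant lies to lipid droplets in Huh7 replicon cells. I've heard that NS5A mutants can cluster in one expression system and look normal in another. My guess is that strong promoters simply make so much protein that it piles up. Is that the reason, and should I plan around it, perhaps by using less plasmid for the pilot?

I should plan around it, because some NS5A mutants do cluster from plasmids and not in replicons. My explanation is only a guess, though. S225A is said to look normal from a CMV-driven plasmid, yet it clusters from a T7-driven one, and nobody knows why. Using less DNA might be informative, but I can't count on it as a cure. With labs getting different answers, either pilot result would need testing in my replicon cells.

What I really need is a fair comparison during replication. I'll find two mutants with known RNA replication defects, well away from my residue, and confirm that their replication and NS5A levels match my variant's at fixation. Then I'll measure droplet distances blind in randomly picked cells with similar viral staining, logging brightness separately.

If my variant alone shifts across repeats, weak replication isn't enough to explain it. If a control shifts too, I'll try another and add plasmids beside wild type. I'll start with the variant, wild-type and two control replicons.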